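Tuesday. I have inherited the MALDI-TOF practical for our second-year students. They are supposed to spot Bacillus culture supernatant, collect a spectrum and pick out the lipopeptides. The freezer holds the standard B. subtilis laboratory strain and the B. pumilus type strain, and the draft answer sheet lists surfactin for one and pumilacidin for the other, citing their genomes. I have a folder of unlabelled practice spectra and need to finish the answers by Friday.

First I must get confirmed producers and measure them beside our two strains, then write the answers from what each actually shows. Genes cannot promise peaks: the laboratory strain has a defective activating enzyme, Sfp, and the pumilus type strain can lack pumilacidin despite having its cluster. I also need cell-surface extracts. Pumilacidins mostly remain on the cells, so students spotting supernatant might find only bacillibactin even from a good producer. Where controls and protein fingerprints pass but both fractions stay negative across media and times, the answer will be "not detected under these conditions".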